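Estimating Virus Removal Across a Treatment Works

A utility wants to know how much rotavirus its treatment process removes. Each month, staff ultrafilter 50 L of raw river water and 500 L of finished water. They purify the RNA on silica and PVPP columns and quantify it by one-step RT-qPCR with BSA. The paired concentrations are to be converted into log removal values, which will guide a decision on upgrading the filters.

Log removal is log10(raw concentration / finished concentration), so unequal measurement bias passes straight into the answer. Humic substances that survive cleanup can suppress either sample, including clear finished water. Tenfold suppression there alone adds a full log of fictitious removal.

BSA by itself may scarcely relieve this. Supplement samples and standards with T4 gene 32 protein at a final 25 ng/µL, alongside 400 ng/µL non-acetylated BSA. The protein probably assists reverse transcription and can restore several cycles where BSA restores about one or none.

Support is limited and varies between laboratories. Verify it by spiking rotavirus RNA into difficult extracts and clean water, testing neither protein, each alone, and both in triplicate. Retain the formulation with the fewest failures and least delay.

Thereafter, spike an aliquot of every extract and subtract the water Ct from its Ct, accounting for native target. Above about two cycles, dilute or repurify and retest. Calculate removal only from pairs that pass. An inhibited negative is inconclusive and cannot establish a minimum removal.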